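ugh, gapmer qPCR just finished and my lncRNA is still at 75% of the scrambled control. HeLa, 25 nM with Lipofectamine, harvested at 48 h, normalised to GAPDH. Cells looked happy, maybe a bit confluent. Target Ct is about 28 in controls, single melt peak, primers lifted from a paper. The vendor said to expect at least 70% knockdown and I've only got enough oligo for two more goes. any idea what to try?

My best bet is poor delivery, especially if the cells were already dense at transfection. Before using more gapmer, test your conditions with a validated positive control, such as a MALAT1 gapmer. If that drops by 80% or so under the same conditions, delivery is fine and the assay or oligo is the problem.

- To improve delivery, transfect low-passage cells at 30 to 50% confluence, making complexes in Opti-MEM. Start with 1 to 1.5 µL of Lipofectamine 2000 or RNAiMAX per well of a 24-well plate. If you're using 3000, leave out the P3000.
- Genomic DNA could be hiding knockdown at Ct 28, even with a single melt peak. Run no-RT controls on your existing RNA, and DNase-treat if they come within about five cycles of the samples.
- The published primers may detect isoforms your gapmer misses. Map both onto the transcripts expressed in HeLa and try a second pair, ideally flanking the gapmer site.
- The transcript may be recovering by 48 hours as the cells divide, so harvest at 24 hours too.
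- The gapmer may simply be weak. Many designs are, whatever the vendor predicts.

Do the RNA and primer checks first, since they cost no oligo. Then use one go to compare 25 and 50 nM at 24 hours in less confluent cells, with matching scrambled doses and the positive control. Add a 48-hour well if you can. Scaling down could stretch your supply considerably: 25 nM in 500 µL takes just 12.5 pmol, a quarter of what a 2 mL well needs. Save the last go for repeating the best condition.

If the positive control works and yours still barely moves at 50 nM, stop optimising and send the vendor those data, as they may replace it. Ask for two or three designs against different regions, since you'll want two independent working gapmers to trust any phenotype anyway.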